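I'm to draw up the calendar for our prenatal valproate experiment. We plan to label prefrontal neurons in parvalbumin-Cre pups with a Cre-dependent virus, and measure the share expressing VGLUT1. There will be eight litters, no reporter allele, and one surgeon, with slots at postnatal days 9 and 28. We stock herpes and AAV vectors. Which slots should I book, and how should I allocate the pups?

My label depends on a gene that the treatment can silence. When identification rests on something that responds to the insult, timing decides who gets counted. Blood stem cells drop their CD201 marker within hours of inflammation, so sorting on it then discards the responders.

My responders are neurons losing parvalbumin. If their Cre is gone before the vector acts, I'll label mostly unchanged cells and underestimate switching.

Fortunately, around day 10, neurons with no detectable parvalbumin transcript or protein can still contain Cre, so prompt viral labeling can work without a reporter. Perhaps the enzyme simply lingers. I can't assume that it lasts until day 28.

I'll book day 9, use the faster herpes vector, and collect on day 12. First I'll allocate treated and control pups to day 9 Cre staining, with marker protein and transcript. I want a raised marker-negative fraction and steady Cre totals. If Cre is already missing, surgery moves earlier.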